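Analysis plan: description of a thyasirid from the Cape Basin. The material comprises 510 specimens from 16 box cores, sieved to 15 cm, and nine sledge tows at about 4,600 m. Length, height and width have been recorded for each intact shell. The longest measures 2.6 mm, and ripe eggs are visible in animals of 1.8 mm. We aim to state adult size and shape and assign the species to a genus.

Shallow or small samples can all miss the same large animals, and ripe bivalves may still be growing and changing shape. Before choosing a genus, we will therefore search regional trawl lots that dug deeply and held abundant sediment, including shells filed under other names. Larger candidates will be matched to ours by larval shell size and sculpture, or DNA. Field evidence for such misses is sparse, so we will not presume that larger adults exist. Lacking suitable lots, we will report "to 2.6 mm as sampled, ripe at 1.8 mm; final size and form unconfirmed."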